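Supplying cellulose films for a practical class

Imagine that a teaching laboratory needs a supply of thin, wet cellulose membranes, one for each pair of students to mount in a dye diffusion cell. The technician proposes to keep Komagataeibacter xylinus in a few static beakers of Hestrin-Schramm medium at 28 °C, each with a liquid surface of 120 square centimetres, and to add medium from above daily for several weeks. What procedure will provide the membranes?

The proposed culture is suitable as it stands. Feeding from above, even by about 1 mm a day, puts a floating pellicle beneath the liquid, and over time the beaker fills with sheets that are not bonded to one another.

That is a defect when the goal is one thick piece. In that case, stainless steel mesh is fixed where the liquid surface starts, to stop the first pellicle sinking. An aperture of 1 mm is chosen because cellulose fails to attach at 0.18 mm and is harder to recover in full at 2 mm. Here, though, every pair of students needs its own thin membrane. Mesh would turn a convenient stack into a slab that had to be sliced.

The technician should proceed as follows.

1. Put inoculated medium into sterile beakers, leaving room for the feeds. Four weeks at 1 mm daily will raise the level by 28 mm.
2. Fit covers that admit air, and leave the beakers still at 28 °C until a pellicle spans each surface.
3. Add 12 mL of sterile medium to each beaker daily. Over 120 square centimetres, this is a depth of 1 mm.
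4. Watch the stack develop through the glass. Judge the supply by the sheets present, without assuming that each feed makes one usable membrane.
5. Lift the stack into a tray of clean water and slide the sheets apart with gloved fingers or blunt forceps.
6. Remove cells and medium with the laboratory's usual dilute alkali wash, then rinse until the water is neutral.
7. Discard torn sheets and record the thickness of the others, since thickness affects how fast dye crosses.

Run the beakers without mesh, and keep the separated membranes wet and refrigerated until the class.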